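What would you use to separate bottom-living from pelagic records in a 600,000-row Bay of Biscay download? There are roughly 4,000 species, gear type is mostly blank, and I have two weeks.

I'd classify the species by habitat and join that list back to the records, using WoRMS for invertebrates and FishBase for fishes. Looking up 4,000 names fits comfortably into two weeks and doesn't depend on gear type.

Spend the first two days matching names to accepted AphiaIDs and pulling the functional group attribute with the R package worrms, including values inherited from higher taxa and the life stage they apply to. Get the DemersPelag field through rfishbase, which also reaches SeaLifeBase for invertebrate gaps. Count demersal, bathydemersal and reef-associated species as bottom-living, and keep benthopelagic as its own class so you can run the analysis with it on either side.

Fill the remaining gaps from genus or family where the group is uniform, noting the source of each assignment. Then sort the unresolved species by record count and give three or four days to checking from the top, since a few hundred species will probably account for most rows. Take care with copepods, amphipods, mysids and hydrozoans, which include both habits.

The main trap is larvae, because a crab or sole in a plankton haul will inherit its adult label. Check lifeStage, then tabulate by dataset and read the descriptions of the largest 30 or so. Titles often reveal the missing gear, and you can mark whole plankton or egg surveys as pelagic. Bottom trawls also catch pelagic fish, so keep the species label for those.

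If you need to know where each specimen was caught, comparing sample depth with EMODnet bathymetry is the alternative, with near-bottom starting at about 10 m or 10% of water depth, whichever is larger. It is unreliable over the slope and canyons, and some providers report bottom depth for plankton tows, so I'd use it only as supporting evidence. Flag records that fall below the gridded seabed and keep them, since small errors can put bottom samples there even on the shelf. Deleting them can cost about half the records with depths, though this doesn't hold everywhere, so check a random sample first.

Finish by checking about 200 random records across datasets, and leave the stubborn rare species as unknown.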